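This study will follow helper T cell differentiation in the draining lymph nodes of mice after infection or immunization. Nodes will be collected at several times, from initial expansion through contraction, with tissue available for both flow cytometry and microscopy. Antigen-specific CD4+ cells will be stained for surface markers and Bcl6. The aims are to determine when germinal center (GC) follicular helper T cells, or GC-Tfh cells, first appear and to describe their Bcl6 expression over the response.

The GC-Tfh designation will require two things together: Bcl6 clearly above that of intermediate PD-1+ CXCR5+ cells, and independent evidence of GCs. Counting all Bcl6-positive PD-1^hi CXCR5^hi cells would place onset too early. Dendritic cell priming gives intermediate Bcl6, and such cells can fill the high gate before GCs form. Bcl6 in that gate becomes far higher after further differentiation that depends on B cells.

1. GC status will be established at every harvest from GC B cell counts and images of GL7+ IgD-negative areas.
2. Antigen-specific CD44^hi CD4+ cells will be divided into CXCR5-negative, intermediate and high gates, with boundaries unchanged across days.
3. Bcl6 will be recorded as mean fluorescence intensity (MFI) in each gate and in naive cells. Percent positive cannot separate two stages that are both positive.
4. We will calculate (high MFI − naive MFI)/(intermediate MFI − naive MFI) per mouse, expecting roughly 1 before GCs and well above 1 at their peak. Raw MFIs will accompany it, since the intermediate reference may move.
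5. Cells meeting both requirements will be called GC-Tfh, and we will check that their frequency follows GC B cells. Earlier occupants will be reported as pre-GC high-gate cells.
6. Once expansion subsides, intermediate cells will be split into Tigit+ IL-7Rα-negative cells, which lean toward GC-Tfh, and Tigit-negative IL-7Rα+ cells, which lean toward memory. Bcl6 should ascend from Tigit-negative to Tigit+ to GC-Tfh. We will omit this split around day 7, when nearly all responders express Tigit.

These expectations derive from influenza in mice, and other laboratories' results are mixed. A pilot will therefore test the rise, measure its size and locate the GC peak in our model. Bcl6 may decline as GCs wane. Because we compare populations, we will not claim that individual early cells become GC-Tfh.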